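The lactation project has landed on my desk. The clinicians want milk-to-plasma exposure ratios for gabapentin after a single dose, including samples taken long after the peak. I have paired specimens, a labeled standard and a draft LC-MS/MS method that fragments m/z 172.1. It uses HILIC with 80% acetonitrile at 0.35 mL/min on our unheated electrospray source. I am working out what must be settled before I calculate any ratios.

I should test the acetonitrile adduct at 213.2 as the quantifier before running any specimens. Brisk LC flow and generous nebulizing gas can put nearly all of an amine's signal there, leaving [M+H]⁺ undetectable despite a larger total. If late milk samples drop out before their plasma partners, my exposure ratio will be distorted.

First I will collect full scans through the column, stepping each flow and tabulating both ions. I cannot assume declustering will rescue 172.1. If the adduct prevails with strong drying, I will use its skeletal fragments, normalize to the labeled adduct and freeze the settings.

For tranexamic acid, one can hope to quantify about six times lower this way. That is a thin basis for gabapentin, so I will compare the precursors in both milk and plasma and retain whichever works better. At the lowest level I need, bias must be within ±20% and CV no more than 20%.

Only then will I integrate both concentration curves over the same interval and divide the milk area by the plasma area.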